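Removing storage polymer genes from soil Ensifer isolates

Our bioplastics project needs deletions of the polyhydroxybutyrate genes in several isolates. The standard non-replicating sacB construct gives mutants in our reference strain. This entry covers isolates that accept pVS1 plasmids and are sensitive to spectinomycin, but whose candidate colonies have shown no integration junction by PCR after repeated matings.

1. Switch to a replicating pVS1 donor, because extra screening cannot supply an absent crossover.
2. Put FRT-flanked spectinomycin resistance and sfGFP between the arms, with sacB and eforRed outside, so that color separates replacement from persistence.
3. Culture transformants overnight without antibiotics to permit plasmid loss.
4. Select on minimal agar with spectinomycin and 10% sucrose. Keep green, non-red colonies, because red marks the backbone.
5. Check by PCR from beyond both arms, since the method is unproven in these isolates.
6. Excise the markers with Flp, leaving one scar.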